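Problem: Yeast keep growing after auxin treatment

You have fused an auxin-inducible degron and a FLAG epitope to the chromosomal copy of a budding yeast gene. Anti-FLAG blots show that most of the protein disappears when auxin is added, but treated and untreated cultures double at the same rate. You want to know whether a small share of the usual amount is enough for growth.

Check the starting level first. Tagging can itself shift expression, and a fifth of a fivefold excess would be a normal amount. Anti-FLAG cannot detect the untagged protein, so use a native-protein antibody or targeted mass spectrometry on both the untagged parent and the tagged strain, with and without auxin. Compare growth in all four cultures. After normalising for loading, divide the treated tagged signal by the untreated parental signal. If this ratio is near one, the cells were never short of protein, and you need deeper depletion before judging their requirement.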